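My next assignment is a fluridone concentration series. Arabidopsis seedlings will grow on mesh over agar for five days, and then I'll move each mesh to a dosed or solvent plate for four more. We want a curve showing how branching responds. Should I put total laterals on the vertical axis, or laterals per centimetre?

Neither is enough alone. Density climbs when roots merely shorten, and totals have their own weakness here: fluridone can add emerged laterals along root that already existed while reducing them along root made afterwards. A flat curve could hide two real responses. Plotting only the new portion would drop the increase.

Once each mesh is down, I'll mark the tip positions underneath the dish. At harvest I'll take counts and lengths on both sides, without presuming the direction at any dose. I'm going with two count curves, each against its own solvent control, with lengths alongside.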